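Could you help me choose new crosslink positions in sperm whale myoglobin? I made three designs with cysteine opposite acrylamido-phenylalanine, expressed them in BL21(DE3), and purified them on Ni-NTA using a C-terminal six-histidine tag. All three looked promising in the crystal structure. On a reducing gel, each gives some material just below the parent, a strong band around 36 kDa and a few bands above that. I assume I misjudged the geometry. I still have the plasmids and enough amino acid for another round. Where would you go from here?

Keep your three positions for now, and retest them without the His tag. Myoglobin carrying this electrophile can form dimers and oligomers when tagged and purified on nickel, even if the geometry is good. Moving the residues could cost you a useful site and leave you with the same ladder.

1. Insert a TAA stop immediately before the tag in each plasmid and express again. Do not rely on protease cleavage, since the chains may be linked by then.
2. Break the cells in 20 mM potassium phosphate and 10 mM NaCl at pH 6.0. The mild acidity should slow thiol reactions during handling.
3. Apply the cleared lysate to SP Sepharose Fast Flow. Raise NaCl linearly to 500 mM in that buffer over 60 minutes at 1 mL/min. Inspect fractions on a gel, since you no longer have a tag to exclude truncated products.
4. Concentrate the full-length pool on a 10 kDa filter, and give it a night near pH 8.5 so that remaining staples can close.
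5. Move it into 50 mM potassium phosphate, pH 7.0. Run it beside the parent and your old preparation, and quantify the fast, parent-like and dimer bands.
6. Use Superdex 75 if dimer persists, as a modest amount sometimes does.
7. Treat an aliquot with iodoacetamide and measure its intact mass. Your staple forms without changing mass, but chains with a free cysteine will gain 57 Da.
8. Check melting temperature, heme content and activity. A closed staple may give no stabilization or may sharply reduce activity.

If closure is still partial, substitute chloroacetamido-phenylalanine at the same position and look for a 36 Da loss. Only after that would I move the site.

It is not known whether the tag, resin or buffer is responsible, and the evidence is limited. The gel in step 5 will tell you whether changing the route helped your designs.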